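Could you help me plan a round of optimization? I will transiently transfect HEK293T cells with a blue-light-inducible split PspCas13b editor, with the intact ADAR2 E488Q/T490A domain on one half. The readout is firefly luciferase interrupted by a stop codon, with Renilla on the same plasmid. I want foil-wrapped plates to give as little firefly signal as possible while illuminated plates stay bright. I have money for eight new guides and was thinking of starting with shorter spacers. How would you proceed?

Hold the guide order until you have tested the deaminase-bearing half without any guide. When transiently overexpressed, your deaminase restores some stop-codon reporter signal unguided, even on an unrelated RNA-binding protein with no Cas13 present. Light controls its recruitment, but it is active all the time, and a new guide cannot remove that source. Its share of the complete editor's leak isn't established, so measure it in your cells.

1. Transfect the reporter alone, the reporter with the deaminase-bearing half and no guide, and that half with targeting and non-targeting guides. Add the complete editor with each guide, in both darkness and light.

2. Keep deaminase expression comparable, divide firefly by Renilla, and confirm editing by sequencing RT-PCR products.

3. Calculate induction as the complete editor's normalized signal in light divided by its signal in darkness. Using the reporter alone as the denominator hides the leak.

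4. If the guide-free half approaches the complete editor's dark signal, compare deaminase variants under both conditions. Less active ones give less leak and less induced signal, so the ratio may not improve. Lowering deaminase expression is worth trying, although its benefit is unproven.

5. If the leak instead needs the targeting guide, see whether it survives with only the deaminase-bearing half. Persistence points to the guide, and loss points to reassembly. For reassembly, compare split sites. N351/C350 gives less background than N761/C762.

If you do reach guide redesign, don't assume that shorter is better. On one target, a 50-nucleotide spacer with a mismatch distance of 40 edits better than 30-nucleotide designs, and shortening has not been shown to reduce leak.

Let the no-guide wells direct your spending. If they reproduce most of the dark signal, put the money into deaminase variants, and keep one only if the illuminated plates remain bright enough for your work.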